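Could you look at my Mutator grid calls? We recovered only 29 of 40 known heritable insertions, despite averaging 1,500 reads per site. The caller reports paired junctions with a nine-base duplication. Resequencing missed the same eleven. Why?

I don't have the calls themselves here, but my best bet is that the caller is discarding those eleven because it requires both junctions. The nine-base duplication is the right signature for Mu, but real insertions often yield reads from only one end. Each junction has its own terminal repeat variant and flank, and small differences in efficiency compound over nested PCR. The same junctions fail each time, even at high average depth, so more sequencing is unlikely to help.

The quickest test is to search the raw reads for 20 to 30 bases of genomic flank from each side of each missing site, in both orientations. Do the same for a few recovered sites as controls, then follow any hits through the pipeline.

If the reads align but aren't called, make the second junction optional. Shift reverse-read starts eight bases left so both ends share a coordinate, merge positions within about three bases if they share pools, and sum the counts. Call sites above background in one row and one column, without demanding a typical abundance, since even weak junctions recur across pools. This screens out somatic insertions only if the two axes came from different leaves, ideally on opposite sides of the plant. Check too whether sites found in many pools are removed as parental, since known heritable insertions may be shared among siblings.

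If the reads are present but align poorly, suspect repeats or differences between your stock and the reference. Use the closest assembly, such as W22 for UniformMu material, and trim the Mu sequence before aligning. You can also group reads by flank sequence and assign grid addresses without mapping them.

If neither end has reads, the loss is at the bench. Mu terminal repeats vary, so your primers may miss some elements, particularly if the eleven share an element type. Broaden the primer mix, and if you digest the DNA, change enzyme or shear it. First confirm by site-specific PCR that the sampled plants actually carry those insertions, and sequence the products to check for primer mismatches.

After any change, rerun all 40 and verify a sample of the new calls in progeny, including one-ended and weak ones. Until then, treat recovery as roughly 70%, and don't take a missing call as evidence of absence.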